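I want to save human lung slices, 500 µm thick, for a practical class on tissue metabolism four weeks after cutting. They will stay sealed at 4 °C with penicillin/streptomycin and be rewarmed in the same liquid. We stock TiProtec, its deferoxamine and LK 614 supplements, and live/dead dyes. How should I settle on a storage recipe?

Most people would worry about contamination, but sealed, cold storage with antibiotics largely covers that. What I notice is that your available test measures survival, while the class needs performance. Undemanding signs stay positive when demanding steps fail. Drug-treated malaria parasites, for instance, can display an early sexual marker without any matching rise in sexual forms.

Your dyes would similarly approve slices that give students hardly any metabolic signal. Although staining alike, slices kept with those iron-chelating supplements have about a fifth of the activity of unsupplemented ones at four weeks, despite matching them at two. The evidence is thin and the cause unsettled.

Skip both supplements and expect about half of fresh activity. Rehearse with one donor's punches in both recipes: four weeks cold, three hours at 37 °C, then two hours of Alamar Blue in phenol-red-free DMEM/F-12. Pick by that reading.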